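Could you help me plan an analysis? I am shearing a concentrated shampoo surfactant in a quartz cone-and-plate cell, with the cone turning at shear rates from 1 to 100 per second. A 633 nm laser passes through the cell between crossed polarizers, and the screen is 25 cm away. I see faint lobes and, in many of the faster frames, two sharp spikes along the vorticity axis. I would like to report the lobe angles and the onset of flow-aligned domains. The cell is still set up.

First find out whether the cell makes those spikes by itself. Quartz surfaces and other optics can produce them, even between crossed polarizers. An azimuthal profile of your raw frames could therefore exaggerate alignment and bury the lobes. Seeing spikes mainly at high rates is not decisive, because the cone's position and the sample's birefringence also vary.

1. Remove the sample and record images with your usual beam position, polarizers, exposure and gain.
2. Repeat at several cone angles around a full turn, and turn the plate too if possible. This matters most. Each angle puts different quartz in the beam, so one clean image cannot clear the cell.
3. If spikes appear, clean the cell and optics, or acquire at a clear angle. Repeat the blanks and the measurement.
4. Mask any remaining artifacts, taking sector widths from the blanks and keeping them identical at all rates. Treat those pixels as missing. Do not rely on subtracting one blank, since it represents only one angle.
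5. Convert distance r from the beam center using θ = arctan(r/L) and q = (4π/λ)sin(θ/2), with L = 25 cm and λ = 633 nm. Plot intensity against azimuth in one fixed q band that clears the beam stop and resolves the lobes.
6. Quote angles only where every peak is reproducibly identifiable, opposite peaks are about 180° apart, and modest changes in mask width leave them stable. Call obscured lobes unresolved.
7. State the control, confirmed artifacts and masked sectors in the caption.

The evidence for this artifact is qualitative and limited, so only your blanks can tell you whether your cell has it. If all are clean, and the spikes survive cleaning and reloading and respond reproducibly to shear, leave them unmasked and report their onset. They would indicate micron-scale structure. Alignment of the micelles themselves needs birefringence or X-ray support.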